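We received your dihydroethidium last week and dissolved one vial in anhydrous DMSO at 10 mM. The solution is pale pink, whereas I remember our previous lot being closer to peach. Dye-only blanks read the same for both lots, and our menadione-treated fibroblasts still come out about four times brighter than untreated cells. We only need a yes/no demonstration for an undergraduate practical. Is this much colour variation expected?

Yes, a shift between peach and pale pink is normal for dihydroethidium in DMSO, and your stock is fine for the practical. Traces of oxidised dye are strongly coloured, so tiny differences between lots can change the shade. Your matching blanks show that background hasn't risen, and a fourfold response to menadione is plenty for a yes/no demonstration.

To keep it that way, divide the stock into single-use aliquots, cap them tightly and store them at -20 °C or below, protected from light. Let each tube reach room temperature before opening, since DMSO takes up water readily. Keep the staining conditions that already work for you, and make the working dilution just before use, preparing a fresh one for each class.

On the day, have students set the exposure on the menadione-treated cells and keep it fixed for the untreated ones, because auto-exposure can hide the difference. Ask them to focus in transmitted light first, as prolonged excitation oxidises the dye and brightens the controls. A spare pair of stained dishes kept in the dark for the demonstrator is handy for that reason.

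You would only need a fresh vial if the stock turned deep red or purple and the blank rose with it, or if treated and untreated cells became hard to tell apart.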